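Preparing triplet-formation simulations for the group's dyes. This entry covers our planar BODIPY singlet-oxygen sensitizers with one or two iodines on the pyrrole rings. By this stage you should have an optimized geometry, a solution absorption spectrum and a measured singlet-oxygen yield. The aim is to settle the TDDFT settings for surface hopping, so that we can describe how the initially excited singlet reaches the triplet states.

1. Find the high iodine states first. Run ADC(2) on the ground-state structure for roughly ten roots per spin, extending until every iodine's in-plane lone-pair excitations (nπ*) and the first C–I antibonding excitations (πσ*, nσ*) are present. Spin–orbit coupling (SOC) among low ππ* states is only a few cm⁻¹, whereas their coupling to nπ* states can exceed 1,000 cm⁻¹. Stopping near S1 hides these partners.

2. Repeat with several functionals, including some with about half exact exchange. Keep one triple-zeta basis and iodine pseudopotential throughout, so that differences reflect the method. Switch on Tamm–Dancoff if production runs will use it.

3. Align states by their orbitals, because root numbers change between methods. Record energies, ordering, SOC and the overlap Λ = Σ c_ia² ∫|φ_i||φ_a| dr, with normalized amplitudes c_ia linking occupied and virtual orbitals. Values under 0.3 flag charge transfer. Typical ranges are 0.45–0.75 for ππ* and 0.15–0.2 for nπ*, whose singlets and triplets almost coincide.

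4. Eliminate functionals that put nπ* or σ* states far below the reference. This step matters most. B3LYP may give the best bright singlets while sinking the charge-transfer nπ* states by upwards of 1 eV, which overstates mixing through its (SOC/gap)² dependence. Order the survivors by how well they reproduce both spin manifolds. M06-2X and Tamm–Dancoff BHLYP are good starting points. Allow S1 to be 0.4 eV or more too high if needed, and calculate absorption separately with B3LYP.

5. Carry the strongly coupled upper states into the trajectories, since omitted states contribute nothing. A diiodinated dye may need around six excited singlets and ten triplets, but your table sets the number.

6. Follow energies and SOC toward the excited-state minimum, against ADC(2) where the budget allows. Also bend the dye out of plane, because this mixes iodine excitations into ππ* states and strengthens their coupling.

Expect only approximate agreement with ADC(2). Validation is limited, and how much the functional changes crossing times is unknown. Rebuild the table before applying these choices to twisted dyes, remote iodines or lighter halogens.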